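An embryologist would naturally assume that if cells turn around a graft lacking some gene's activity, the gene is responsible. In jellyfish, I read, a badly seated graft can reorient its neighbours with no knockdown at all, probably through strain or altered adhesion.

My other reading concerned α-synuclein, which gathers into spots in cells with disturbed lipid synthesis. That seems distinctive until an ordinary fluorescent protein is anchored to the same membrane and forms spots too. Both times, the burden of putting something there gets mistaken for its particular action.

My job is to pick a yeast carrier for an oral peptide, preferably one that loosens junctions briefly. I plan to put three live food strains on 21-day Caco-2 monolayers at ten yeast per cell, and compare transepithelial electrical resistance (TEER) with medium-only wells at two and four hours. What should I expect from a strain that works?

I too am placing a load in only one arm. The yeast correspond to the graft or anchored protein, and resistance to the turning or spots. Those cases can't give me the direction, but it is known: live yeast nonspecifically push Caco-2 TEER up for about six hours, perhaps by piling onto the surface. Even a strain that opens junctions could read high, and I would discard it.

So I'll restrict TEER to yeast-free wells and rank the strains by tracer flux. Lucifer Yellow goes in apically with the yeast at 1 mg/mL, with basal readings from time zero, hourly, for seven hours or more. I'll shortlist strains that pass reliably more dye than controls while a cell-death assay shows the epithelium intact.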